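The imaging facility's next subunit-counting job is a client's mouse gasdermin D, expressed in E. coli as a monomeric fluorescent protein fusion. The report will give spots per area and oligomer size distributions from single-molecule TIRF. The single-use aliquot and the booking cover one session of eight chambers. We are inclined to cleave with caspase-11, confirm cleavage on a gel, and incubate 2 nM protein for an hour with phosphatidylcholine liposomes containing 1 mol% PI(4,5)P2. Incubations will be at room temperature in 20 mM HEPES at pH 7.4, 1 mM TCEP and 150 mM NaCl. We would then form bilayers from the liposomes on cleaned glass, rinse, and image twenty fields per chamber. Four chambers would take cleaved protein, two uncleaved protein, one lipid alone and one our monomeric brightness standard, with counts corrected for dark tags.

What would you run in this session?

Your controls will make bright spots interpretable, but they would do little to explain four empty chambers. With only one session, it is worth asking which ingredients are present by habit and untested at this protein concentration. TCEP helps the caspase, but cleavage is finished before the liposome incubation. That makes it optional there, without implying harm. The evidence of harm is purely experimental and still limited: millimolar reductant can sharply cut membrane-bound spots at 2 nM gasdermin D, and switching to DTT or 2-mercaptoethanol does not help. Not every laboratory finds the same, so check it with the client's protein.

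Leave reductant out of the dilution and incubation buffers, and work out how much arrives with the protein and caspase stocks, exchanging buffer if needed. Run three cleaved chambers without TCEP, two cleaved with 1 mM TCEP, one uncleaved without it, one lipid blank and the monomer standard. Look at density first. Fewer spots with TCEP would point to the buffer rather than a poor construct. Then take the size distributions from the reductant-free chambers, correcting for dark tags.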